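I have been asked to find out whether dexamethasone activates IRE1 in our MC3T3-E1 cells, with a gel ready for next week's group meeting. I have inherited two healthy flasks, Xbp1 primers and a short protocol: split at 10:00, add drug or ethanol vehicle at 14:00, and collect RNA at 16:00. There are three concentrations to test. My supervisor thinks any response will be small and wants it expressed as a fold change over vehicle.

A quick run of this protocol could lead me to report that dexamethasone does nothing when I had simply buried its effect. Collection at 16:00 is six hours after the split, just when these cells reach their peak of Xbp1 splicing from passaging alone. I would expect an obvious spliced band in the vehicle lane, and I would be dividing by that inflated value.

Can I rescue the schedule? Subtracting vehicle would require the drug and plating responses to add, and I cannot count on that as splicing saturates. Lifting with EDTA would leave the problem intact, because it goes with spreading. Plastic without tissue culture treatment would only roughly halve it. What works is time, since splicing is back at baseline by 24 hours. Recovery between 9 and 24 hours has not been mapped, so I will not gamble on an evening split either.

1. I will seed on Tuesday at 9:00 and start treatments on Wednesday at 10:00. The cells double about daily, so I will aim for roughly a quarter confluence to keep them subconfluent at harvest.
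2. I will use one type of plate and one seeding time for all treatment groups, and write both down.
3. On Monday I will also seed a sparser reference dish, to sit untouched for about 48 hours.
4. On Wednesday I will start the positive control, 2 mM DTT, at 10:00, add drug or vehicle at 14:00, and lyse everything at 16:00.
5. I will amplify across the 26-nucleotide intron and calculate S/(S + U) from the spliced and unspliced band intensities. My slide will show the vehicle fraction next to the fold changes.
6. I will compare vehicle with the reference dish. If vehicle is higher, I will repeat with a longer recovery before drawing conclusions.

The drug exposure stays at two hours, and the assay still fits into Wednesday.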